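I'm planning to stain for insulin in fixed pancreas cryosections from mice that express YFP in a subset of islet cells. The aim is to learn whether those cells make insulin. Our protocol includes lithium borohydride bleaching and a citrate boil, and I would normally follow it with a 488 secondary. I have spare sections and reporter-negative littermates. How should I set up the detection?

First find out whether green is free. In fixed zebrafish retina, YFP can persist through both treatments, although findings vary among labs. That makes it a risk in your pancreas, where leftover YFP would look like insulin in exactly the cells you care about.

Image unstained reporter sections before and after your complete protocol, using the exposure intended for insulin. Compare them with identically treated tissue from a negative littermate. If the YFP sinks to that background, use your 488 secondary. If it does not, or you skip the test, detect insulin in far-red.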